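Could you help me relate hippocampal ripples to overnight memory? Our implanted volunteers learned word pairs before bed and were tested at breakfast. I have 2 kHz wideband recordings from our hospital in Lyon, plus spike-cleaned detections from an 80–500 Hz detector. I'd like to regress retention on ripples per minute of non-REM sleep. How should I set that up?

A quick regression on those detections could credit ripples with an effect of gamma. Short bursts centered below 80 Hz spill into your band and survive spike cleaning. They might make up a fifth of events, with different shares in different volunteers, so rebuild the predictor first.

1. Return to the unfiltered recording and Stockwell-transform one second around each detection. Read the spectrum when the filtered Hilbert envelope is largest.
2. Look for the peak across 60–500 Hz. This is essential, because either filtered input or an 80 Hz floor disguises gamma as ripples.
3. Keep distinct peaks. The trough between 40 Hz and the peak should fall below 80% of peak power, and the peak should exceed 50% of the next maximum below the trough, throughout the envelope's half-height span. Tune these tentative limits by eye.
4. Count 80 to under 250 Hz as ripples, tallying slower and faster events separately. Check each volunteer's histogram for truncation at the floor.

Now regress retention on the corrected ripple rate. Then add gamma rate to see whether the association is specific to ripples.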